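Anyone culturing blood stem cells would naturally assume that an empty carrier does nothing. Yet the tiny lipid-protein disks used to deliver signaling proteins can raise mouse stem and progenitor counts with nothing aboard. We don't know why. Compare loaded disks with buffer, and you'll overrate the cargo.

An assay developer might equally assume that particles without a luminescent assay's tag stay dark. They can give a faint signal, possibly because their proteins partly activate the detection enzyme. Use particle-free medium as your blank, and you'll overcount tagged protein. In both fields, the supposedly passive part contributes to the result.

Now try a prediction.

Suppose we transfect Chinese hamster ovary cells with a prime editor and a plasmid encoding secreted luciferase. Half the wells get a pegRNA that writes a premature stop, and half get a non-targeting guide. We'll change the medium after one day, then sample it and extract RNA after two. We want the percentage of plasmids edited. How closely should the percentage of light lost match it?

Ask which part we're treating as passive. It's the machinery that reaches the gene, and since it never gets there in the control, whatever it contributes will look like successful writing. The nickase is our disk or particle, and the edit is our cargo.

The analogy can't tell you the direction. For that you need a fact from HEK293T cells: targeting a nickase to a reporter can cut protein output with no edit, while mRNA holds steady. So suspect that the light will overstate editing in hamster cells too, and don't let flat RT-qPCR persuade you otherwise.

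Build the equivalent of the empty carrier. Keep the pegRNA, but supply H840A nickase without reverse transcriptase, and give those wells the same medium change. Their deficit against the non-targeting wells measures the background in these cells. Then harvest DNA at 48 hours, sequence the target deeply, and report exactly edited reads over total aligned reads.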